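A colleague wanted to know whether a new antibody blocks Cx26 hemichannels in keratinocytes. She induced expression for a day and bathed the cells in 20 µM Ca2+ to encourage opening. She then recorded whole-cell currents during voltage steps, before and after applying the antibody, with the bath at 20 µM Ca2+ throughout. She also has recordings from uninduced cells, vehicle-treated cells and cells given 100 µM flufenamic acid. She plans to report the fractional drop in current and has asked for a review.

Her plan is sound. A bath of 20 µM Ca2+ deserves attention when hemichannel activity is read from the integrated fluorescence after Ca2+ is restored. In keratinocytes, much of that signal comes from a delayed wave, possibly amplified by intracellular stores, which can vanish after preincubation at 20 µM instead of 60 µM.

She, however, measured current at constant external Ca2+. The electrode registers charge passing through the membrane, so her signal needs no delayed wave. Low Ca2+ simply opens the channels, and she has no reason to repeat the work at 60 µM.

She should proceed with the usual analysis. Keep recordings with stable seals and access resistance, and compare currents at the same voltage. Subtract the background current, estimated from uninduced cells and scaled for cell size. For each cell, calculate percent inhibition as 100 × (1 − corrected current after antibody / corrected current before antibody). Check that flufenamic acid suppresses the current and that vehicle recordings show little rundown. She can then report the mean inhibition and its spread.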